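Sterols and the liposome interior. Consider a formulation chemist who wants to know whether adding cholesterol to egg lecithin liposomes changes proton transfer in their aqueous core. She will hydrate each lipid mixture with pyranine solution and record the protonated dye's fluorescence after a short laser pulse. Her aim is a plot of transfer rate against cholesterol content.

The proper reference is an identically loaded, cholesterol-free liposome. In POPC vesicles, trapped pyranine shows about half its bulk apparent rate of 9 ns⁻¹, so comparison with water could misassign an encapsulation effect to cholesterol. Whether lecithin behaves likewise needs checking.

First remove external dye by gel filtration, as it hides any slowing. Excite at 400 nm and fit the initial 470 nm decay with a free rate, allowing for the instrument response. Confirm that dilute aqueous dye gives about 9 ns⁻¹, then plot each formulation against the measured cholesterol-free value.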